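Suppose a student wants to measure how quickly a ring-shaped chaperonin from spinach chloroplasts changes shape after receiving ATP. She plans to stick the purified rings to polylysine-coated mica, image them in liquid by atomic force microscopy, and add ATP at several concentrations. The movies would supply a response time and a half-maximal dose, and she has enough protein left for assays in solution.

A rate measured on a surface describes the protein under those imaging conditions, and sharp pictures do not show that it is working normally. The ATP-gated channel rat P2X4 illustrates the danger. On polylysine it can need minutes and high ATP doses for changes that otherwise take seconds. Restricted motion or attraction of ATP to the coating may contribute, but so may pH and ATP delivery. For a chaperonin, the slowdown is a risk to test, and uncoated mica is no guaranteed cure.

Divide one batch between coated and uncoated mica. Keep the buffer, ATP doses, delivery and scan settings identical, since any other difference could be mistaken for a surface effect. Image each surface without ATP as well, and judge both against activity measured independently in solution.

If only the coated rings lag, reduce or replace the coating. If both samples lag, examine pH, delivery and the activity of the batch before trying another support. Report rates from polylysine only if the rings keep their normal kinetics and dose response on it.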